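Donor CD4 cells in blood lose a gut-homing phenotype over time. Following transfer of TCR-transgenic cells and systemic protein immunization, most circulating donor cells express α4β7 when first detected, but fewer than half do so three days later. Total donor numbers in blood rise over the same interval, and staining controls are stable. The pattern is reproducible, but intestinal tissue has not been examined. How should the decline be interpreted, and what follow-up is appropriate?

The likeliest explanation is a change in which cells are entering the blood, and the data do not yet show that any individual cell loses α4β7. Systemic immunization primes cells at many sites. An early wave from gut-draining nodes, where α4β7 is preferentially induced, could be diluted by later α4β7-negative arrivals from spleen and peripheral nodes. Rising donor numbers fit this well.

Selective departure of positive cells into the intestine is the next possibility and may be happening simultaneously, although it cannot alone explain the rising total. True downregulation, as cells divide away from retinoic acid, comes third.

First, calculate α4β7-positive and negative donor cells per microliter from the existing data. A fall from 80% to 40% while the total triples means that positive cells have actually increased by half. Stable or rising positive counts favor dilution, whereas falling counts suggest an additional contribution from tissue entry, death or downregulation.

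Next, harvest four or five mice at first detection, at an intermediate point and three days after first detection. Count donor cells in blood, mesenteric nodes, peripheral nodes, spleen and small intestinal lamina propria, measuring α4β7, CCR9 and division history. Divided cells appearing early in mesenteric nodes and later elsewhere would support staggered release. For the gut, remove Peyer's patches and exclude vascular cells with intravenous anti-CD45 given three minutes before euthanasia. Identify donors by congenic marker, since α4β7 can fall after tissue entry.

Keep the transfer dose fixed and modest. With OT-II cells and i.p. ovalbumin plus poly(I:C), transfers of 50,000 to 200,000 transiently raise the early α4β7-positive fraction, which could steepen the decline. Other systems may differ, so if the transfer was large, add a 5,000-cell group on days 3 and 5. Compare mesenteric nodes, since early blood will hold too few donors.

If the explanation remains unclear, start FTY720 at first detection to test whether the negative wave requires continued egress. Separately, MAdCAM-1 blockade should raise positive counts in blood if gut entry is removing them. To test conversion directly, transfer sorted positive cells into immunization-matched hosts and follow their phenotype.

Until then, report that the α4β7-positive fraction of circulating donor cells declines, without claiming phenotype loss or gut migration.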